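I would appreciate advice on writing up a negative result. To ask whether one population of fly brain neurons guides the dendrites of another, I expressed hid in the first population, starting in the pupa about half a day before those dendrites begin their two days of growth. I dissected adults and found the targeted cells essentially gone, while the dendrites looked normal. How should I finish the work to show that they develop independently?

Your only evidence of removal comes from adults, while the driver had just half a day's head start on growth. Apoptosis can begin within hours, but accumulating Hid, killing a population and clearing its remains can take days. Around half the membrane signal may persist two days after onset, so your dendrites could have met their usual cues for much of their development. Here is how to find out.

First, obtain another driver for the same population that activates at least a day and a half before growth. Test it alongside yours even if their adult ablation looks identical. If you also spare individual cells by heat-shock recombination, do so after they emerge and before the driver activates, and allow for fewer isolated survivors with the earlier line.

Second, express membrane GFP together with hid. Collect ablated brains and controls lacking hid as growth begins, halfway through, as it ends, and in adulthood. Counterstain the neuropil.

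Third, keeping region and depth constant, divide mean GFP by mean counterstain to get R for every brain. The fraction removed is 1 − mean R(ablated) / mean R(control). Match the controls by stage, because reporter expression itself changes with age.

Fourth, make the decision that matters most: take the driver with the least material left during growth. Confirm that neuropil layers and input projections are preserved, since very early killing can disrupt the whole structure.

Fifth, score the dendrites under both drivers. A defect that appears with earlier removal suggests that lingering cells concealed it, although driver strength could also contribute. If the dendrites stay normal, report independence for the interval in which the population was mostly absent.

The timing I quoted comes from limited evidence in one cell type, and your series may show faster removal. If GFP does linger, soma counts or caspase staining can help separate slow death from slow clearance.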